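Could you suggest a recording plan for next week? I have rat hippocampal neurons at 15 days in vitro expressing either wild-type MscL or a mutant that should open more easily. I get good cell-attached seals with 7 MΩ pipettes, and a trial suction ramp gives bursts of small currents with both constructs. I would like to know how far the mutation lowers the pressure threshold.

Ramp each patch to about 150 mmHg roughly ten times, allowing recovery between ramps. Early bursts are often partial responses, probably restrained by the cytoskeleton, and can give both constructs the same threshold. Repetition often brings out full responses, which are larger, less noisy and close sharply on release.

Classify sweeps blind to construct and pressure. Average the onset pressures of full responses within each patch, and compare those with cells as replicates. Report partial thresholds and unconverted patches separately. The evidence is limited, so check that excised patches match your full thresholds.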